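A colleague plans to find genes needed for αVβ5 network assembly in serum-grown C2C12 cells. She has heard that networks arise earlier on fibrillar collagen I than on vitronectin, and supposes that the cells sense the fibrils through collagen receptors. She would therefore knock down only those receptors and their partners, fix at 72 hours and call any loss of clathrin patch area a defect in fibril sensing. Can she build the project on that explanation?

A network area reading comes from two things: what the cells have assembled by fixation, and how much of it the stain shows. Her schedule takes care of the first, since these cells make networks on fibrillar collagen within three days, even without extra β5.

Her explanation is only a hypothesis. The coating is probably why networks come earlier, but the mechanism is unknown. Nor is the contrast with about ten days on vitronectin like for like: networks may form there much sooner, and clone or β5 overexpression may play a part. She should first plate one batch without overexpression at equal density on both coatings, and count the fraction of cells with networks at 24, 48 and 72 hours.

The readout must change regardless. Roughly four-fifths of a network is clathrin-free, so a knockdown could alter clathrin while leaving network size intact. She should trace interconnected αV- and stonin1-positive, vinculin-negative regions, then quantify clathrin within them, with β5 knockdown as a negative control.

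Keep collagen and the 72-hour endpoint, broaden the gene list, and treat fibril sensing as an idea to test.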